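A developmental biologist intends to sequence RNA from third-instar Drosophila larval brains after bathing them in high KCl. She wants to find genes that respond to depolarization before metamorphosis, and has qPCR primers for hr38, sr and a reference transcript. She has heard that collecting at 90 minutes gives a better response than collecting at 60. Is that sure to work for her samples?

No, that timing has not been established in larvae. It holds for dissected adult brains, where an hour of KCl gives roughly doubled hr38 and sr and mostly stress genes, even though an hour is enough for optogenetic or thermogenetic firing. Adult brains yield more induced genes and larger changes at 90 minutes, with markers still weaker than in living flies stimulated in those other ways. She therefore has reason to check, and the check follows from how her measurements arise.

A transcript starts at some level B in a freshly dissected brain. Time in the dish multiplies that level by a factor D, so saline controls contain B × D. Potassium contributes a further factor K, so treated brains contain B × D × K.

Dividing treated by fresh leaves D × K, which mixes incubation with stimulation. Dividing treated by saline at the same time leaves K. Both factors can vary with time, so each harvest needs its own saline partner, and a small K at one hour cannot tell her what K will be later.

1. Collect fresh brains for time zero, and divide the rest between normal and high-KCl saline.
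2. Harvest replicate pools from both solutions at 60 and 90 minutes.
3. Measure both markers, and calculate ΔCt as marker Ct minus reference Ct.
4. At each time, calculate K = 2^(ΔCt in saline − ΔCt in KCl), assuming that the product doubles each cycle.

If the markers climb equally in both solutions, she should improve handling or stimulate living animals. If they climb in neither, she should check the buffer and confirm depolarization. If K is already as large at 60 minutes as at 90, she can keep the hour. For a weak response at 60, the later harvest is the first thing to try, and if K is larger there, she should sequence at 90 minutes.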